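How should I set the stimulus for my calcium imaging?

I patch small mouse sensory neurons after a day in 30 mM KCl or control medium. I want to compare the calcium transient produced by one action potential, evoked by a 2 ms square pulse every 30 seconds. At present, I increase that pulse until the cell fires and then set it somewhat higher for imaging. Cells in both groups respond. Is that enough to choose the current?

Best answer: Calibrate each cell with the same 2 ms pulse you will use during imaging, just as you are doing. Start from a consistent holding potential, find the smallest amplitude that fires reliably, and add a modest margin, such as 20%. Check the voltage trace from every trial for exactly one action potential, and average the corresponding calcium transients.

Square-pulse thresholds become a problem when people use them to conclude that prolonged depolarization has left excitability intact. A fast onset can get ahead of sodium channel inactivation, letting a cell fire once even though it would fail during slow or sustained input. That question calls for ramps and for long steps up to four times rheobase.

Your experiment only requires an isolated spike from a brief pulse, with a long rest before the next. The threshold is a stimulus setting, and you can see directly whether it worked. Ramp measurements would not help you choose it. Keep your procedure, and describe the result as the calcium response per evoked action potential.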